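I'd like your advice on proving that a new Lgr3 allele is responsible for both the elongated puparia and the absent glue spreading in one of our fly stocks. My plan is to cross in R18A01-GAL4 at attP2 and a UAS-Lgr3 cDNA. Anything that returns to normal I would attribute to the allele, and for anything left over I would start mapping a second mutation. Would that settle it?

That plan could send you mapping a mutation that doesn't exist. Your driver carries an enhancer from Lgr3, and it eliminates glue spreading in a portion of animals that have a normal gene and no cDNA. It leaves puparium shape alone. Even if your allele explains everything, you should expect complete shape rescue and only partial behavioral rescue.

Make the main change now: use R48H10-GAL4, with no R18A01 construct anywhere in the genotype. This unrelated enhancer reaches six of the same thoracic Lgr3-positive neurons, and driving Lgr3 with it corrects both mutant defects fully. Don't bank on moving R18A01 to another site, since its LexA version at attP40 interferes even more.

Before the rescue, compare carriers of the chosen driver with noncarrier siblings in a normal Lgr3 background, scoring each trait. Then test your mutants with driver only, cDNA only and both together.

Consider a second mutation only if a defect persists with a driver that is harmless alone. If R48H10 rescue corrects both, assign both to your Lgr3 allele.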